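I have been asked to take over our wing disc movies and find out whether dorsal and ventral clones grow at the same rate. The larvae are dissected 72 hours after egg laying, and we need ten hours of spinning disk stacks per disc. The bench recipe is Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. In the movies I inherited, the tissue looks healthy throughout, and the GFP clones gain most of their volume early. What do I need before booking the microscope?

I need to settle the medium first. That recipe was developed mainly for older discs, and ones this young can look fine while their growth fades. Both compartments could end up reporting the limits of my dish. Extracellular adenosine can inhibit fly cell proliferation, and an explant is cut off from the larva's supply of enzymes that clear it.

I'll add adenosine deaminase (ADA) at 8.3 ng/ml, which means 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. Support for this in young discs is qualitative, so I'll split siblings between ADA and vehicle at dissection and score late volume gain and mitoses. Some will stay unimaged to reveal light damage. I should note the enzyme's specific activity in case I need to titrate.

For each clone I'll calculate ln(V₂/V₁)/(t₂ − t₁) hour by hour, since one average would hide a stall. If ADA prolongs growth, the slowdown depended on the medium. If it doesn't, I'll turn to oxygen, compression and insulin signalling. I won't order methoprene, which reportedly doesn't help here.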